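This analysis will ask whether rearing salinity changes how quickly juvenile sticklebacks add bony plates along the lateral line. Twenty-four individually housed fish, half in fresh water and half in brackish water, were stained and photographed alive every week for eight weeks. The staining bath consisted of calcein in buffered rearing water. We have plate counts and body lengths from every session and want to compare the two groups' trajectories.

The natural first choice is to follow each fish's counts through time, and that is correct here. Separate fish would be needed if we were also charting neuromasts with DASPEI, which reportedly labels unreliably on repeat exposure. Experience varies between labs, so anyone adding that dye should first compare restained fish with stage-matched siblings stained once. Our fish received only calcein, which works weekly for about two months. We will therefore keep every session and model plate count against week, salinity and their interaction, with a random effect for fish.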